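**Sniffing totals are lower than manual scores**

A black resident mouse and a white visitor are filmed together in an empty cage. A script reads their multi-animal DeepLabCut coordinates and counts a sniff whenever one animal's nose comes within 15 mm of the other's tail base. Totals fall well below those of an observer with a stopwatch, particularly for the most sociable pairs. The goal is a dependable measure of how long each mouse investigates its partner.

**Likely cause:** Look for empty coordinates during missed sniffs. Multi-animal mode loses points and exchanges identities when mice touch, so the script lacks input just when sniffing happens. Labeling more frames seldom cures this.

**Fix:** Rebuild the tracking before adjusting the sniff threshold. Start a single-animal project (`multianimal=False`) and list every landmark twice, as in `black_nose`, `white_nose`, `black_tailbase`, and `white_tailbase`. This mode outputs all named points, with coat color supplying identity. Keep the two skeletons unconnected. Annotate both mice in each frame, favoring contacts, and add batches of about 200 frames until held-out accuracy stops rising.

**Verification:** Support for this fix is modest, so test both models on hand-labeled, held-out scenes with and without contact. Divide the points with correct identity, landmark, and position by all hand-labeled points, and keep the better model. Dividing by predicted points would conceal the gaps.

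**Before recounting:** Remove periods when the visitor is absent, since it still gets coordinates. Screen for jumps and impossible body lengths, because misplaced points can create false sniffs.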